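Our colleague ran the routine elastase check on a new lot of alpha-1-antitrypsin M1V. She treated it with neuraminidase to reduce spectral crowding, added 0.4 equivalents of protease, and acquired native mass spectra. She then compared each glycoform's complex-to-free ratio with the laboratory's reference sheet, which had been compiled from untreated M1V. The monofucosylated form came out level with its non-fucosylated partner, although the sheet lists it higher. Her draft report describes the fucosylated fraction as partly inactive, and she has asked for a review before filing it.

The report should be held, because equal ratios are what healthy desialylated M1V should give. Core fucose favors elastase complexes only while the glycan keeps its sialylated tips. The sugar is still present after neuraminidase, but the sheet credits it with an advantage it no longer confers. Repositioning of the outer arms near the reactive center loop is the likely explanation, although that mechanism is inferred.

The most important correction is to use references that match the treatment. She should establish them as follows.

1. Split the lot into untreated and desialylated aliquots, and give both 0.4 equivalents of elastase. Compare them wherever both spectra resolve. Verify complete digestion, remembering that one sialic acid adds 291 Da and two fucoses add 292 Da.

2. Match peaks that differ only by one fucose, or 146 Da. Exclude any M3, which lies 14 Da below M1V and has no fucose effect even with its sialic acids.

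3. Compute R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), in at least three independent experiments. Assign one reference to the pair when F and its uncertainty lie within assay tolerance around one. Retain separate references for sialylated M1V. If F exceeds one after digestion, investigate remaining sialic acid and overlapping adducts.

4. Digest another aliquot with neuraminidase and galactosidase to identify linkages. Antennary fucose shields one galactose, so that isomer ends up 162 Da heavier than the core isomer. If GlcNAc adducts interfere, adding N-acetylglucosaminidase widens the gap to about 365 Da. An absent binding effect in this trimmed material does not rule one out in intact protein.

5. Locate the fucose by glycoproteomics. Expect mostly core fucose at Asn271, in precursor numbering, and antennary fucose mainly at the distant Asn107.

These ratios are not equilibrium constants, and the shared reference should not be extended to other inhibitors untested. Desialylated alpha-1-antichymotrypsin, for instance, still needs separate references.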